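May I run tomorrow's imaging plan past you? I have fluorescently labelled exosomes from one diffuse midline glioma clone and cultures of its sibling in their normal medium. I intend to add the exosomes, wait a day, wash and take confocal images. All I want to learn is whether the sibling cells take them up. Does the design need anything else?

Adding exosomes to untreated cells becomes a problem when unchanged migration is taken to mean that a preparation is inactive. In spheroids of this tumour, sibling exosomes show their effect on migration by partly restoring it after GW4869 has reduced exosome release. Your endpoint is uptake, though, and untreated recipient clones internalise sibling exosomes within a day. Straightforward addition suits your question, and you have no need for the inhibitor.

1. Remove free dye from the labelled preparation. Process a dye-only sample identically, so that you can recognise fluorescence from leftover label or aggregates.
2. Add each sample to its own wells, and leave some cells unlabelled to measure background.
3. After a day, wash the cultures and counterstain the nuclei and cell outlines.
4. Collect z-stacks using identical settings, so that you can distinguish spots inside cells from those on the surface.

Score internal fluorescence above the controls as uptake, and go ahead tomorrow with the cells in their normal medium.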